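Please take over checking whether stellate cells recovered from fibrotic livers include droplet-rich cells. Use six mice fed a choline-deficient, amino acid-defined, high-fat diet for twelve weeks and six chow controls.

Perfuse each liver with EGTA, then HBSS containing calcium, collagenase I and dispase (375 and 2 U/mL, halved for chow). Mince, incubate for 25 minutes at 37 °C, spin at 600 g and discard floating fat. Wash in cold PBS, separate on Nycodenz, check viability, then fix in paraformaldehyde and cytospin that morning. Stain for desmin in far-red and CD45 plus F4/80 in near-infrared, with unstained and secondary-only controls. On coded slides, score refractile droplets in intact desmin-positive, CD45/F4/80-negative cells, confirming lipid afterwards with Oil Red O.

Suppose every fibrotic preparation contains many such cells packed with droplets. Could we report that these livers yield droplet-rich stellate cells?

Density separation of stellate cells relies on a feature of healthy liver, where few other cells hold enough lipid to float. Twelve weeks of this diet removes that exclusivity. Fatty hepatocytes, foamy macrophages and free fat can all reach the buoyant layer, so neither flotation nor Oil Red O would identify a stellate cell alone.

Here, however, identity is assigned cell by cell. Hepatocytes lack desmin, and macrophages, including any that have swallowed stellate material, should be excluded by CD45 and F4/80. Vascular smooth muscle cells and some portal fibroblasts can express desmin, but they are unlikely to supply many buoyant cells packed with lipid. Retinoid autofluorescence lies far from the chosen channels, while the broader glow of ceroid would show in the unstained controls.

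Another possibility is that the droplets are acquired during isolation, since digestion releases abundant hepatocyte fat. Some fatty acid uptake could occur during perfusion and the 25-minute incubation, but filling a cell with large refractile droplets should take hours, as a rough estimate. Removing floating fat, washing cold and fixing that morning leave little opportunity. Adherent fat could decorate some cells, but would hardly mimic packed cytoplasm in many intact ones. Paraformaldehyde preserves droplets, and applying Oil Red O last keeps its fluorescence from confusing the antibody signals.

The gradient does favour lipid-rich cells, and the stronger digestion of fibrotic tissue may release a different subset from that recovered in controls. These biases would undermine an estimate of prevalence in the liver or a numerical comparison between diets. The proposed statement makes neither claim, and enrichment cannot recover cells that were absent. It also does not assert that the cells are quiescent or that their droplets contain vitamin A.

The work should go ahead as planned, and the supposed result would support reporting that these livers yield droplet-rich stellate cells. The risk that mistaken identity or isolation artefacts explain the finding appears low, so that wording can be used with reasonable confidence.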